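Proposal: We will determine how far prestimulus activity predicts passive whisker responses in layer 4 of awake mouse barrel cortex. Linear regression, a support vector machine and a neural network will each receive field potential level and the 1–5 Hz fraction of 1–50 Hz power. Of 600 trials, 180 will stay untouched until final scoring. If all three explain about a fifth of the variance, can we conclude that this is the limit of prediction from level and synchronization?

Review: A neural network invites worries about overfitting, but the untouched trials will give an honest score.

However, all three models see the recording through the same fixed summary, designed for another physiological state. No model can recover what was thrown away before it received its inputs, so very different models can agree simply because they share a bottleneck.

The bottleneck here is the 1–5 Hz numerator, inherited from anesthetized recordings. It loses predictive information in awake cortex, probably because quiet and active waking differ up to about 20 Hz. Your apparent limit would be too low, and some predictable variation would be declared unpredictable.

That conclusion therefore would not follow. Fitting the band can be expected to lift a score of just under a fifth to a little over a quarter. For each recording, vary the lower edge from 1 Hz and the upper edge from 5 to at least 40 Hz, selecting by five-fold cross-validation on the 420 training trials. Score the winner and 1–5 Hz once on the remaining 180, and require a gain above two resampling standard errors. State each score with its band, as the performance achieved with those predictors.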